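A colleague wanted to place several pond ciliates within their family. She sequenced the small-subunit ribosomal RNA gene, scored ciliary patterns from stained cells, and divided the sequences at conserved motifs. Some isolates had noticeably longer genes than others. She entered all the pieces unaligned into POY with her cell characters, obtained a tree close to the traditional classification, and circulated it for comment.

Ribosomal RNA conserves its folding even as its bases change, so structure reveals which positions correspond. Her run leaves that information unused. With every base free to move, the alignment can accommodate the ciliary characters, even at equal costs, and agreement with tradition may be partly built in. Isolates might also cluster merely through similar gene lengths.

She should fit the sequences to structural templates, confirming stems through substitutions that preserve pairing. The crucial change is to enter all confidently aligned columns as prealigned, with equal costs and gaps as a fifth state. Each doubtful region then becomes its own unaligned fragment.

The long genes need inspection, because insertions in different helices must go in different fragments. A novel helix without counterparts contributes one presence-or-absence character, and its nucleotides are omitted.

She can then search again with morphology weighted one. Since the procedure has had little testing and preserves any structural mistakes, she should also analyze the fixed columns, all sequences, and morphology separately, looking for strong molecular groups lost on combination.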